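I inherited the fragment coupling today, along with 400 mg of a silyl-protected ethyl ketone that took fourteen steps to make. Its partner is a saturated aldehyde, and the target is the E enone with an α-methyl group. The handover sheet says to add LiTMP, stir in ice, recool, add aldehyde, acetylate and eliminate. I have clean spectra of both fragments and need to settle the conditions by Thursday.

If I rushed ahead, I could mistake full aldol conversion for success and discover about a quarter Z two reactions later. The ice bath is my problem. With a ketone this complex, enolization above −30 °C can spoil the eventual geometry, and I cannot rely on recooling or extra DBU to restore it.

I will add 2 equivalents of LiTMP in THF at −78 °C and wait 30 minutes. With a probe in the solution, I will allow 20 minutes at −50 °C, which should suffice for conversion. Then I will return to −78 °C for 2 hours with 1.5 equivalents of aldehyde. I can pool the adducts, acetylate with acetic anhydride and DMAP, and eliminate with DBU overnight.

Perhaps warmth changes the mixture of aldol diastereomers, but that is unproven and the precedent is narrow. I will therefore take small cold and warm portions all the way to enone first. Their crude β-vinyl integrals will decide the conditions, with an α-methyl to γ-proton NOE confirming which isomer is E.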